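If a system has its own supply of something, it can hardly matter whether I add it, however essential it is. That connects two things I've been reading.

T cell receptors against a self protein can respond almost as strongly to unfed presenting cells as to cells given that protein. The cells probably show fragments of the copy they make themselves, so a real receptor risks being discarded.

Likewise, tobacco lysate can put azido-phenylalanine into protein without the engineered enzyme intended to attach it to transfer RNA. Native enzymes probably stand in, which means that even a dead preparation can pass as active.

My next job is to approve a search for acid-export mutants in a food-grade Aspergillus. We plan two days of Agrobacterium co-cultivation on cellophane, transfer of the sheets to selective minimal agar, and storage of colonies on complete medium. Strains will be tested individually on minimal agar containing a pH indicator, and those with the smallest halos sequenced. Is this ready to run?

The sheets bring a whole population onto a medium meant to offer only the basics. A mutant with a dead biosynthetic enzyme might pass there, much as the dead preparation does, with bacteria and untransformed hyphae doing its chemistry. Like the unfed presenters, it would only nominally be going without. Tested individually, it would barely grow or acidify, and I'd misfile it under export.

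Fusarium selected this way can include strains unable to grow alone on minimal medium, which growth-dependent screens then enrich. Feeding is only a proposed explanation, and I can only suspect the problem in Aspergillus, so I'll add an auxotrophy test before sequencing. Every hit gets single-spored on complete medium and checked for bacteria. Equal doses of washed spores go separately onto complete, antibiotic-free minimal and indicator plates for a week, with parental controls. Where only complete medium supports good growth, I'll try pooled and then individual nutrients, looking for recovery of both colony and halo.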